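Can good statistics rescue an incomplete sample? Bacterial films are often measured by staining them and reading the dye that ethanol extracts. When treated films hold back more dye than untreated ones, a real difference can vanish despite beautifully consistent readings.

Eye researchers face something similar when dissection removes the retina's thinly populated rim. Even flawless counting then gives too few cells and too high a density. Both errors are fixed in place by selective recovery, before measurement begins.

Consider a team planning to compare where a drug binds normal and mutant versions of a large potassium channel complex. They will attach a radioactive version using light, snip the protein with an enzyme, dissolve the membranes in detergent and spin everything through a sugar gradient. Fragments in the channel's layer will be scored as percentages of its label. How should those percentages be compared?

The percentages describe only what survives a separation, and losing any labeled part enlarges the shares of the others. A detached fragment would be the unextracted dye or the missing rim. A mutant that merely falls apart more readily could seem to bind the drug elsewhere.

At least one other channel can settle at its normal depth after snipping while leaving a large, richly labeled piece near the top, probably dislodged by detergent. The team should check for this before choosing a statistical test. That means searching every layer for fragments whose labeling is blocked by excess ordinary drug, and sequencing them to exclude unrelated drug-binding proteins. They should compare these with purified channel that is labeled and snipped but never spun, then calculate percentages from channel fragments throughout the tube.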